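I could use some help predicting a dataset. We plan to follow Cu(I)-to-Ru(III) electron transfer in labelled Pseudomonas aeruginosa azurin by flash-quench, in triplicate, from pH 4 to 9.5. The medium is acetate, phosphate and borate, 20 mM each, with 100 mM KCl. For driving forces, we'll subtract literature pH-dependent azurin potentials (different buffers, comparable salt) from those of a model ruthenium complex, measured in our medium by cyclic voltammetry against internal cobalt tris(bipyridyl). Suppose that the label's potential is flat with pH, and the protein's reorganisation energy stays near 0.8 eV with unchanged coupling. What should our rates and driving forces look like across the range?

Expect nearly flat rates, with driving force rising modestly from roughly 0.70 eV at pH 4 to 0.76 eV at pH 9.5, assuming a label near 1.05 V versus NHE. Azurin's potential falls from about 0.35 to 0.29 V, mostly between pH 6 and 8, as histidines deprotonate.

Those driving forces are close to the 0.8 eV reorganisation energy, at the top of the Marcus curve, so rates should rise only about 10%, comparable to replicate scatter.

Could your buffer invalidate the literature potentials? Azurin's copper is buried and the salt is comparable, so I'd expect shifts of roughly 10–20 mV at most. That changes predicted rates by about 5% or less, so the published values will serve.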